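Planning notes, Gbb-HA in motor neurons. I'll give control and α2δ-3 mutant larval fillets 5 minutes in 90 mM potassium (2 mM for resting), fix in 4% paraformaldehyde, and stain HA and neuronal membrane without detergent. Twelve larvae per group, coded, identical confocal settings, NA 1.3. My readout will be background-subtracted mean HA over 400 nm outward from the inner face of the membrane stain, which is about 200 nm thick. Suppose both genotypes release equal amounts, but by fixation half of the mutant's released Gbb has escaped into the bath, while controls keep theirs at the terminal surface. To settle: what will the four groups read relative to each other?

Let's start with what the antibody sees. Without detergent, we mainly label extracellular HA, so each reading is a resting surface signal plus whatever was released and retained. Gbb in the bath is washed away.

Could our 400 nm band create or hide a difference? It covers the 200 nm membrane stain and another 200 nm outside it. At NA 1.3, lateral blur is roughly 200 to 250 nm, so we capture most of a surface signal and lose some at the edges. That fraction cancels if retained Gbb sits similarly in both genotypes. To hide the loss, the missing half would have to linger inside the band, but it has left the tissue. Different bouton sizes could alter surface density or the captured fraction, so we should compare diameters, though curvature alone is unlikely to approach a twofold effect.

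Next, paraformaldehyde can let some antibody reach internal stores, which would blur into the band and survive background subtraction. That pool could also shrink with stimulation, so it needn't cancel exactly. However, it would have to rival the released signal to change the ranking, which is unlikely in intact, detergent-free terminals.

So we expect stimulated controls highest, stimulated mutants intermediate, and both resting groups low and similar, with resting mutants perhaps slightly lower if they also lose basally released Gbb. With resting signal B and a control increment R, the stimulated groups read about B + R and B + R/2. The mutant's increase is halved, while its total stays above half the control's. This readout alone would not distinguish poorer retention from reduced release.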